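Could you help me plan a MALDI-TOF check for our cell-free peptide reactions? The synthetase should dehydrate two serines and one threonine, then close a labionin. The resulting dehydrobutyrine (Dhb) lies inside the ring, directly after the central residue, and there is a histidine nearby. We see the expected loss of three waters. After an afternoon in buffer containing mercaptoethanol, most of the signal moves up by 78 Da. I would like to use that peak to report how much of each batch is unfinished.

That peak could come from finished product. The neighboring quaternary carbon looks as though it should shield Dhb, but labionin formation can strongly activate this position toward thiols. Counting all adduct as leftover dehydroalanine (Dha) could make you reject good batches, whichever spectrometer you use.

1. Establish the ring independently, since this decides the interpretation. Look for no iodoacetamide adduct (+57.02 Da) and suppressed fragmentation within the ring. Then hydrolyze, derivatize and run LC-MS to distinguish labionin from lanthionine plus Dha, which has the same intact mass.
2. Prepare a linear control with alanine replacing the ring-forming serines and cysteine. Confirm that its threonine still loses water.
3. Protect or replace the histidine, because some synthetases add it to Dhb without changing the mass. Alanine replacement also tests whether histidine causes the activation. Keep the threonine, as mutating it can switch the product to lanthionine.
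4. Incubate each peptide at about 10 µM with 10 mM β-mercaptoethanol in 20 mM Tris, pH 8.0, at 37 °C. Desalt and spot aliquots at one and five hours. Harsher treatment could hide the difference.
5. From the +78.01 Da and parent peak areas, calculate f = adduct/(adduct + unreacted), assuming similar ionization. Check that k = −ln(1 − f)/t is similar at both times.

If the Dhb is activated, expect roughly a third to react in an hour and most by five hours, while the linear control may show nothing. A single, steadily growing adduct on verified labionin fits that picture, so judge your batches by step 1.

The ring probably distorts Dhb toward the tetrahedral shape of the product, although that explanation is tentative. The expected rates rest on one scaffold, and your own time course will show whether they carry over.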